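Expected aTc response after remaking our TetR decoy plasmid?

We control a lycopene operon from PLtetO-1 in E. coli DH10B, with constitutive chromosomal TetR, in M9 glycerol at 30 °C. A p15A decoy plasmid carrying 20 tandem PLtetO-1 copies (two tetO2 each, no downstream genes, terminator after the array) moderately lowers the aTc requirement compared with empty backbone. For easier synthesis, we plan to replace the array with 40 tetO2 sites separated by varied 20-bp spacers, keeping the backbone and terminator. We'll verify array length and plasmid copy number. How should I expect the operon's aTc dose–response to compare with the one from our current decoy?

Both arrays have forty operators on paper, so the comparison turns on how much TetR each actually holds near the switching point. Plasmid dosage and repeat loss could alter that, but you are keeping the backbone and checking both. Spacing should matter little too. TetR dimers bind individual operators without needing a cooperative neighbour, and 20-bp spacers leave ample room. Varied flanks may nudge individual affinities, but those effects should largely average out.

The more consequential change is that you are deleting twenty strong promoters. Having no downstream genes does not stop PLtetO-1 from recruiting RNA polymerase, and its operators are interleaved with the promoter elements, so polymerase and TetR compete for the same DNA. Any copy that fires also sends polymerase through the operators downstream, potentially dislodging TetR there. The terminator only acts after the array. Your new sites should face neither form of interference.

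One could object that TetR binds tightly enough to win anyway. Without aTc, and with repressor in excess, that is largely true. However, the dose–response is set where active TetR has become scarce enough for polymerase to gain access to the lycopene promoter. Your current decoys are that same promoter, so they give way at about the same point. Bare operators should keep holding TetR further into that range, leaving less for the operon. Removing the promoters also frees some polymerase, although that is probably a small effect against the whole cellular pool.

My forecast is that the new plasmid will be a stronger decoy, shifting the curve toward lower aTc, with a similar fully induced plateau and some risk of more uninduced lycopene. The direction seems likely to me, while the size depends on your TetR abundance and cannot be read from operator count. Screen the spacers and junctions for accidental promoters before ordering, then titrate the old and new strains side by side, including zero aTc and several low doses, before reusing your present working concentration.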